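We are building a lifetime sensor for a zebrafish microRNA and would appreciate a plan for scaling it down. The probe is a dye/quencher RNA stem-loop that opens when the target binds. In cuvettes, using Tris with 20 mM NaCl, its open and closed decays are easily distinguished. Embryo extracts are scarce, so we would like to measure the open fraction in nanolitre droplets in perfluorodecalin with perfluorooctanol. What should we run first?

The natural first move is to encapsulate the working mixture and apply your cuvette calibration. That is risky, because low salt in this oil can change a labelled DNA hairpin's decay while leaving no sign of salt sensitivity in bulk. A similar effect on your probe would give false open fractions.

Instead, make up probe and extracts at 150 mM NaCl. The evidence for this level is limited to one DNA construct, so test it for RNA as follows.

Measure closed probe and fully hybridised probe in both droplets and cuvettes, comparing individual lifetimes and amplitudes. Should a gap remain, add salt to both until it closes. If it persists, or your sensor needs low salt, try a surfactant that shields the interface better and compare again. Then read an equilibrated sample near the start, middle and end of the channel to confirm stability.

Once those checks pass, fix the two reference decays, each normalised to unit total amplitude. Fit F = (1−α)F_closed + αF_open with instrument-response convolution, and report α as the open fraction.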